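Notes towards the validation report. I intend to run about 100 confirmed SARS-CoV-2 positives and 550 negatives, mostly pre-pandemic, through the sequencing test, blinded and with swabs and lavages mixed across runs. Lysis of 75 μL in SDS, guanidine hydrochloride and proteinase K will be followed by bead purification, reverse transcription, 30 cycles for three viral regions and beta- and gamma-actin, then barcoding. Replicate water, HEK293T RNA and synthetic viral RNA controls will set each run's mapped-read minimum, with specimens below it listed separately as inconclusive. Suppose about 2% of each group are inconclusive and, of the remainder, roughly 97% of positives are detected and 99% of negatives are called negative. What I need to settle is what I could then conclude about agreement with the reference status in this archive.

Let's put counts on the board. We have about 98 evaluable positives, with 95 detected, and 539 evaluable negatives, with about 534 called negative. About 13 specimens are inconclusive.

Could the read minimum be rejecting good specimens because of uneven amplification or sequencing? It could, so we shouldn't equate inconclusive with degraded. To distort agreement, though, it would have to remove many specimens or fall heavily on one group, and we lose only 2% of each. Counting every inconclusive as an error still gives about 95% positive and 97% negative agreement.

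Could the older negatives look negative simply because their RNA has decayed? Their pre-pandemic dates establish their status independently, and the actin targets and read minimum guard against empty specimens. Their similar inconclusive rate also argues against widespread deterioration.

We can therefore conclude that the test agrees closely with reference status in this archive. Among conclusive results, positive agreement is about 97% (rough 95% interval 91 to 99%) and negative agreement is about 99% (roughly 98 to 99.6%). We should report the 2% inconclusive rate alongside these figures, noting that they apply to this archive's mix of specimen types and viral loads.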